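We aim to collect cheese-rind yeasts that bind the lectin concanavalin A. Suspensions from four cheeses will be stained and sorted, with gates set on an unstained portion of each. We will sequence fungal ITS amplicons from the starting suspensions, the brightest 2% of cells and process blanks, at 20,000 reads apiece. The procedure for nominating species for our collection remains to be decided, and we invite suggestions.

Autofluorescence is the obvious concern with rind, but your unstained portions allow for it. My concern is that selection can reveal things your baseline is too shallow to see. Wherever a minimum count decides what is real, scarce true cases are thrown out with the artefacts. Software for comparing bacterial genomes does this when it deletes infrequently read sequences as errors, erasing real differences at low coverage.

If you adopt the conventional clean-up, your minimum will be detection in the starting suspension. A yeast present at one cell in 100,000 could give no reads there and still appear after sorting. Deleting it would make binding seem confined to the dominant ripening species. Real binders are lost this way in bacterial lectin sorts. For yeasts it is a suspicion, which culture can settle.

I suggest specifying two routes to nomination. Species well measured before sorting should compete on enrichment. Species undetected beforehand but recurring in the bright fractions of all four cheeses should go forward without a score, with lower priority if blanks show similar levels. Include yeasts associated with hands or cellar air, since an accidental arrival can still carry the right sugars. Test pure cultures from both routes at the sorting concentration, with unstained controls, and keep those whose staining is reduced by competing methyl mannoside.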